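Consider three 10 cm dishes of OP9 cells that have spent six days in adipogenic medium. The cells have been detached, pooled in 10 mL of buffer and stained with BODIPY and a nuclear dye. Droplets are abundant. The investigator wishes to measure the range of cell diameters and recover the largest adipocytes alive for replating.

Locate the adipocytes before discarding any fraction. Experience with fat tissue suggests skimming, but this culture may form no surface layer. Its pellet should contain all stages of differentiation, approximately 7–40 µm across, with many cells larger than 35 µm. By contrast, human marrow stromal, C3H10T1/2 and mouse ear mesenchymal cultures can give buoyant adipocytes. The cause of this variation is unknown.

Withdraw 0.5 mL of well-mixed suspension and measure its diameter distribution. Centrifuge the rest gently, then inspect the sediment, liquid and surface. Because evidence for pelleting is only qualitative, confirm recovery against the unspun portion, particularly above 30 µm. Assess maturity from size and droplet appearance together, since small cells often stain too.

A floating layer, when present, is collected and washed. Pelleted adipocytes, or a defined size class, call for gentle size separation. A deterministic lateral displacement array, calibrated on the same cells, deflects the large ones with little loss, and a gentle spin reverses the roughly fortyfold dilution. Conventional sorting at 20 psi can lose virtually all the largest cells.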